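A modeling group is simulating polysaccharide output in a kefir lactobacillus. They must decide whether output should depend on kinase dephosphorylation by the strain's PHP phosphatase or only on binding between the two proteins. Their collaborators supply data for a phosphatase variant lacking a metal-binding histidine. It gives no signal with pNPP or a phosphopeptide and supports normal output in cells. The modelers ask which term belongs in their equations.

Activity belongs to an enzyme and a substrate together. A PHP histidine variant that is silent on artificial substrates may still dephosphorylate its kinase, although the frequency of this is unknown. Both models therefore allow the observed rescue. Separating them requires a variant that leaves the kinase phosphorylated.

On an unsaturated immunoblot, the phosphotyrosine signal P is proportional to kinase amount times phosphorylation per molecule. The total-kinase signal K is proportional to amount alone. Thus P/K cancels loading, and dividing by an untreated sample cancels the detection constants:

F = (P/K with enzyme) / (P/K without enzyme).

Slow catalysis lowers F eventually, so inactivity means F remains near one under generous conditions. Use 5 µg of each protein in 50 µl, pH 8, with 1 mM manganese chloride, for two hours at 37°C, alongside wild-type and EDTA controls.

Test several variants, favoring alanine at the motif III arginine, and complement with a folded, normally expressed one that passes. Failure to rescue favors the dephosphorylation term. Rescue with hyperphosphorylated kinase favors binding. Rate constants require shorter incubations with less enzyme.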